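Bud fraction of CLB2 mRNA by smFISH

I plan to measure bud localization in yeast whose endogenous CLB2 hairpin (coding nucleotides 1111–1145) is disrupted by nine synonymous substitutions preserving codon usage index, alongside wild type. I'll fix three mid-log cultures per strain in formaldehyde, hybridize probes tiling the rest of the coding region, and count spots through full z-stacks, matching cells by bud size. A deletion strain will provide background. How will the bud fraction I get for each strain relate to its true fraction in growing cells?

I start with the transcript itself. The nine substitutions might alter localization or translation in ways beyond breaking the hairpin. That would affect my explanation of a difference, which a compensatory mutant could test, but it would change the true and measured fractions together. The probes avoid the altered sequence, so both alleles should be equally visible.

Next come fixation, wall digestion and washing. Formaldehyde should immobilize RNA before much can cross the neck or decay. Uniform losses cancel in a fraction, so a bias requires buds to lose more RNA, or admit less probe, than mothers. Their younger walls could digest differently, but even 10% lower relative detection would only turn a true 0.70 into about 0.68.

Finally, I turn spots into numbers. Crowded transcripts in wild-type buds could merge, while a nuclear transcription site adds to the mother's count. CLB2 is a low-copy message and I have full stacks, so I estimate roughly a few percentage points from these effects. I can exclude transcription sites and count bright spots by intensity.

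I therefore expect each measured fraction to be close to that strain's true fraction at the matched bud size, with perhaps a slight underestimate where bud enrichment is strongest. A substantial drop in the mutant would be a real loss of localization.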